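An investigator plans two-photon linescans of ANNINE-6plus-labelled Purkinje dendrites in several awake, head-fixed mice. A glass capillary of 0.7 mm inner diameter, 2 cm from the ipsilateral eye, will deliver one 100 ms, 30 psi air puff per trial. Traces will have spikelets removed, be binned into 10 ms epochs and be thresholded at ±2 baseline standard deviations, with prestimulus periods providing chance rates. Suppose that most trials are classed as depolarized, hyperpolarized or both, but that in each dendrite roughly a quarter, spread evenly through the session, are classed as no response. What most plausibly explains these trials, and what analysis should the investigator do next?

A trial classed as no response is simply one in which no 10 ms bin crossed the threshold. Once spikelets are removed, the remaining voltage signals are small and can be comparable to photon noise and spontaneous synaptic fluctuations. Excitation and inhibition also vary between trials and can partly cancel, so a continuous range of responses will readily leave some trials within two standard deviations.

Failed stimulation is one alternative, but it would have to occur on about one puff in four, in every mouse and throughout each session. A 30 psi, 100 ms puff from a fixed capillary 2 cm from a fixed head is strong and reproducible, and it stimulates the lids and surrounding skin even when the eye is closed. Poor aim would affect whole sessions, while drift or falling pressure would cluster the failures. Delivery failure is therefore an unlikely explanation, and the even spread likewise argues against habituation.

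The classification itself deserves more attention. With independent Gaussian noise, ten bins give roughly a 37% chance of at least one crossing, so the proportions depend on window length and threshold. The planned prestimulus rates account for this, provided that the windows match in duration.

These trials most plausibly represent the weak end of a variable response to a successfully delivered puff. The next step is to average them within each dendrite, aligned to puff onset, and compare them with prestimulus segments selected by the same no-crossing rule, since that selection biases amplitudes towards zero. Unthresholded amplitudes from all trials should also be plotted for fixed early and late windows. A small deflection at the usual latency and a continuous distribution would support responses below the detection limit, whereas a flat average and a separate cluster at zero would suggest real failures of input to that dendrite.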